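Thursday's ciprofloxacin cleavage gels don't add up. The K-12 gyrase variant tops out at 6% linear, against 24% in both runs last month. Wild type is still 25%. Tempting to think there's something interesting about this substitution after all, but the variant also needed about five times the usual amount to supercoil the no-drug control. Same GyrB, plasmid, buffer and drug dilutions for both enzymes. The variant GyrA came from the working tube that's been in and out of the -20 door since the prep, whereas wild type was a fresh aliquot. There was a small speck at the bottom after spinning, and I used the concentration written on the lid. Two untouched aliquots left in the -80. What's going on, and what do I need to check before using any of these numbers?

My working tube of variant GyrA has most likely lost activity. Repeated warming in the freezer door, a speck that is probably aggregate, and a fivefold loss of supercoiling all fit the fourfold drop in cleavage. The concentration on the lid no longer tells me how much active enzyme I added. Wild type holding at 25% clears the shared reagents, so Thursday's 6% isn't evidence of resistance.

I'll thaw one -80 aliquot on ice, spin it and the old tube, and compare the supernatants by protein assay and SDS-PAGE for loss or degradation. Then I'll titrate fresh variant, old variant and wild type in no-drug supercoiling with the same excess of GyrB, and repeat the ciprofloxacin series side by side at matched protein, including no-drug lanes.

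If the fresh aliquot returns to about 24%, I'll exclude Thursday's variant data, record why and bin the tube. If it also supercoils poorly, I need a new prep before concluding anything. Only reproducibly low cleavage with normal supercoiling would make the substitution interesting, and I'd still have to explain last month's runs.

While that aliquot is thawed, I'll split it into single-use portions and snap-freeze them, leaving the last one untouched. Last month's numbers stand provisionally.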